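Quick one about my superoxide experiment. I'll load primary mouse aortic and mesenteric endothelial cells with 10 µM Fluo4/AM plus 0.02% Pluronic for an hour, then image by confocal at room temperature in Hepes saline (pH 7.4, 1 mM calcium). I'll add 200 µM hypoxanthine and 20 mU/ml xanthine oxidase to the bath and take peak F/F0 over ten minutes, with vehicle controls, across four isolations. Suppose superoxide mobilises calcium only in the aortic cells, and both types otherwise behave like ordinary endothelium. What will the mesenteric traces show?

A flat mesenteric trace would be expected if superoxide were the only active difference between treated and vehicle baths. Xanthine oxidase, however, also makes hydrogen peroxide directly, usually as its major reduced oxygen product, and the superoxide it makes quickly dismutates into more. The vehicle contains neither, so subtracting it does not remove the peroxide effect.

The amount is substantial. At nominal activity, 20 mU/ml turns over about 20 µM substrate per minute, and 200 µM hypoxanthine can ultimately yield up to 400 µM peroxide on conversion to urate. Allowing for slower turnover at room temperature, a rough estimate is 50–200 µM within ten minutes. A monolayer under a comparatively large bath is unlikely to clear it that fast. Superoxide stays at much lower concentrations and crosses membranes poorly, whereas peroxide accumulates and enters cells readily. Tens to hundreds of micromolar peroxide can raise calcium in ordinary endothelium through store release and influx, and the 1 mM bath calcium permits both.

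Nor can this contribution be assumed to cancel between the two cell types. They receive the same peroxide, but may differ in antioxidant capacity, stores and channels. F/F0 corrects for dye loading, not for those differences, so even an excess aortic response could not be assigned to superoxide from these traces alone.

The mesenteric cells will therefore most likely show a calcium rise above vehicle, probably developing over minutes as peroxide accumulates, despite being unresponsive to superoxide. That could wrongly suggest that superoxide acts on both beds. The experiment should be repeated with catalase, at roughly 500–1,000 U/ml, and separately with superoxide dismutase. Under the stated supposition, catalase should flatten the mesenteric response while dismutase leaves it intact, and the aortic response remaining in catalase should disappear when dismutase is also added.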